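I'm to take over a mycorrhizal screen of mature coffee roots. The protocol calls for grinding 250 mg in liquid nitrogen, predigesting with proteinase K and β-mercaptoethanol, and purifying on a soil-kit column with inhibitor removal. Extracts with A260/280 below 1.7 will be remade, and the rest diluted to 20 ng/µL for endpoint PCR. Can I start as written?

A numerical cut-off ahead of the assay makes me pause, because it can exclude a whole category of real positives. Fragile nucleosomes vanish from sequencing maps that way, their fragments being shorter than the size filter allows. With coffee, plain soil-kit extracts can read about 1.1 and amplify anyway, so this cut-off would waste them.

For that to happen, though, properly made extracts must normally fall below the line. Mine will be predigested, which brings coffee-root A260/280 to roughly 1.8–2.0, and such extracts amplify. Good preps should pass, and a low value would be a real departure from what this procedure gives.

I'll start as written, allowing two to three hours for extraction and remaking anything below 1.7. Then I'll amplify 2 µL in 25 µL for 35 cycles and score the 300 bp band against the usual no-template control.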